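A microscopist would naturally assume that a normally shaped platelet pulls with normal strength. Yet mild inhibition of its motor protein, myosin, sharply reduces force while hardly altering shape, probably because building the cell's framework takes little motor activity.

Similarly, a mouse can perform normally in behavioural tasks although many neurons in the relevant brain region have lost a receptor. The remaining cells possibly suffice, and it takes recordings from single neurons to expose the loss. In both cases, an undemanding outcome conceals a substantial deficit.

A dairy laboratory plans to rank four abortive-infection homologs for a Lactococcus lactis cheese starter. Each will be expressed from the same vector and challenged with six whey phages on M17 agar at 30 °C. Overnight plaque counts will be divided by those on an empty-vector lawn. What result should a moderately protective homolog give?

Plaque formation corresponds to shape or task performance, and progeny yield to force or receptor function. If a diminished yield still builds a plaque, the ratio could be near one, and a useful homolog would be discarded.

Plating can understate defense in enteric bacteria, where liquid assays can show stronger, more reproducible protection. That evidence covers one gene family, so in Lactococcus it is a suspicion to test before ranking. For all 24 pairs, infect growth-matched defense and control broths at 0.001 to 0.01 phage per cell. Pilot the timing to obtain at least hundredfold control amplification before any plateau. Titer cell-free samples on the empty-vector strain, in biological triplicate. Consistently lower yields beside normal plaque counts would identify protection that the plates missed.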